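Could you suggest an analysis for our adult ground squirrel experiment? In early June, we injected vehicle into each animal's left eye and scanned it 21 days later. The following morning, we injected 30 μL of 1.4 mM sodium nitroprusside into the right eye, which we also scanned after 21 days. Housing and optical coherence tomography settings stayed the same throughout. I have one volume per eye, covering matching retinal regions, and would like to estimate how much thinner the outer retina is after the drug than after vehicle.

Most people would start with a paired comparison of left and right eyes, and that is the right choice here.

Such comparisons can understate nitroprusside damage when the vehicle eye is measured after the animal has received the drug, because that eye may degenerate as well. Your left-eye scans were finished before any nitroprusside was given. Whatever happened to those eyes later cannot have altered your reference measurements.

Have a masked reader measure several matching locations in each volume, and average them within each eye. For every squirrel, calculate the left-minus-right difference and the fractional thinning, 1 − right/left. Present the individual values and their mean with a confidence interval. A paired t-test is suitable if the differences are approximately normal, with each squirrel contributing one pair. Since lesions can be patchy, also describe their extent and the condition of the outer bands.

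In your methods, note that the scans were about three weeks apart, so the estimate assumes similar starting thickness on both sides and little natural change over that interval.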